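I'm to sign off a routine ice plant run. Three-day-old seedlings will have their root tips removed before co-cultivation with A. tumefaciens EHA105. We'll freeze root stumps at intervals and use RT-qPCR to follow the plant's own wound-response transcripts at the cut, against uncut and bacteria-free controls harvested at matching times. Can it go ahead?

Daily rhythms could confuse a time course, but the controls are time-matched. Sampling at the treated spot gives me pause, because a treatment's product can appear far away. With this strain, root cutting boosts transgene expression mainly in cotyledons while roots remain unstained, so a transgene assay belongs in cotyledons.

That problem requires a readout that depends on transferred DNA being expressed. Ours doesn't. The genes we're following are already in every root cell, and the question concerns the cut itself.

I'll approve it as written. We'll take the same length of root from every seedling, blot and freeze it promptly, and normalise to our usual reference transcripts.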